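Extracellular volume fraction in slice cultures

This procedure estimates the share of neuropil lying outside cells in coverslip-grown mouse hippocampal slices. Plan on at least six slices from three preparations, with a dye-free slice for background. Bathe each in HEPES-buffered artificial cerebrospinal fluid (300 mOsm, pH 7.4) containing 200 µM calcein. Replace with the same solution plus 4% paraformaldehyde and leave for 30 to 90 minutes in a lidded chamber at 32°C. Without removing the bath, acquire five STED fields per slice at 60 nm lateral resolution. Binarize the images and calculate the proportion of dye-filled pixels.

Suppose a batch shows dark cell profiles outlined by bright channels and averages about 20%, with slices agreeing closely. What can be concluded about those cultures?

My first question is whether fixation has moved the boundary being measured. Shadow imaging was developed for living tissue and relies on membranes excluding dye and cells keeping their volume. Aldehyde fixation is known to collapse extracellular space in perfused brain, where interrupted oxygen supply and failing ion gradients drive water into cells before they are stabilised. Here I have a thin culture, directly bathed, which fixative reaches quickly without that ischaemic interval. Paraformaldehyde adds a lot of nominal osmolarity, but formaldehyde crosses membranes readily and exerts little sustained osmotic pull. Collapse would leave something like 5% and barely visible channels. For 20% to be seriously misleading, I would need an unusual starting value or offsetting artefacts, and nothing suggests either.

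I also wonder about calcein entering fixed cells, particularly towards 90 minutes, since bright cytoplasm would be counted as extracellular. But substantial leakage would erase the dark profiles, and progressive leakage would tend to scatter the values across fixation times. Neither is seen.

Finally, 60 nm lateral resolution, with poorer axial resolution, blurs the narrowest clefts. I would allow roughly a few percentage points for this and for thresholding, which limits precision without changing the interpretation.

I would conclude that about a fifth of the sampled neuropil is extracellular, in line with the usual range for living brain tissue. These cultures have a consistent, open extracellular space, and the fixed measurement is a reasonable approximation of their living volume fraction.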